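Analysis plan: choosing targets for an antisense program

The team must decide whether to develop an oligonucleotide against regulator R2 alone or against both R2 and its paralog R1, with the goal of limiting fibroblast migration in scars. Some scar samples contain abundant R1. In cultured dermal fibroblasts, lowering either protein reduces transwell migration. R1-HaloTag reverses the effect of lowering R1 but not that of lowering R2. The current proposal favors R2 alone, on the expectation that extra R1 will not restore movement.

This pattern can come from a real division of labor, or from a tag that lets R1 perform its own task while keeping it from performing R2's. Complete self-rescue occurs in both cases. Scar cells make untagged R1, so target selection will wait for a test of that form.

We will introduce knockdown-resistant, untagged R1 or R2 into each knockdown, identifying recipients with an unfused fluorescent marker. Empty vector and R1-HaloTag will run in parallel. Immunoblots will compare the two forms of R1 and confirm that expression reaches the levels found in scars. Migration will be assessed against both unrescued knockdowns and control fibroblasts.

If untagged R1 restores migration after R2 loss at those levels, compensation is plausible and dual targeting will be evaluated. If it fails despite sufficient expression and self-rescue, while R2 succeeds, the single-target proposal will advance for this migration endpoint. Other outcomes will leave the decision open.

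Evidence for such tag effects is narrow, so we do not presume one. The parallel comparison will check for it before development begins.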